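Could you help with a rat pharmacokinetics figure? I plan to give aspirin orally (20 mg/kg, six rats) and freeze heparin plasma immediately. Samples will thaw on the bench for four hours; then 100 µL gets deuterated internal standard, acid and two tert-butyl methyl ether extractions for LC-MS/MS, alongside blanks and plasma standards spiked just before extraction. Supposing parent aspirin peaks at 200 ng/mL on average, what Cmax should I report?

The step that worries me is the four-hour thaw. Rat plasma esterases rapidly hydrolyse aspirin to salicylate. Heparin doesn't inhibit them, and freezing only pauses them. With a rough room-temperature half-life of 30 minutes to two hours, you would retain between under 1% and 25% of the aspirin, whereas staying within 15% would require a half-life of about 17 hours. Your internal standard arrives after this loss and your calibrators are freshly spiked, so the run would look fine.

Acid and solvent handling could cause a little further hydrolysis or extraction loss, but mild acidification stabilises aspirin overall, and the deuterated standard corrects for losses from that point onward.

You therefore shouldn't report 200 ng/mL as Cmax. The true peak is probably at least several times higher, and the loss is too uncertain to back-calculate. Collect blood into chilled fluoride tubes, spin cold promptly, acidify the plasma and store it at −80 °C. Thaw on ice and extract immediately, including quality controls spiked at collection and carried through every step. Then report the mean and SD of the six individual peaks. Any samples already left out can still give you combined aspirin and salicylate exposure.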